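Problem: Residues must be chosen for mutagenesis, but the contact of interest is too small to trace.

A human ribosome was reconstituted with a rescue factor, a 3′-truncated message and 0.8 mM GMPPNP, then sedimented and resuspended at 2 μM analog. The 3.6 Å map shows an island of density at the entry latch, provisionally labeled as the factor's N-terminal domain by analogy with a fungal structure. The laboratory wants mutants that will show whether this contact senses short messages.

Establish what the island is before ordering mutants. It may be GMPPNP that entered the empty latch during assembly and stayed through sedimentation. If so, factor mutants would probe a contact that the map never showed.

1. List all reagents at their peak concentrations, including 0.8 mM GMPPNP. Estimate the final level as C = C_buffer + f × C_assembly, where f is the fraction of the final volume carried over. A hypothetical 3% gives 26 μM instead of 2 μM. Do not dismiss binding using C/(C + Kd), which requires equilibrium and a known affinity.

2. Mark the sites that the construct leaves vacant. Here, truncation exposes stacking surfaces and basic residues suited to a free nucleotide.

3. Size the island against a nucleotide in the same map. A triphosphate is about 0.5 kDa, while a 70-residue domain is about 8 kDa and should show secondary structure. For domain-sized or chain-connected density, try protein or RNA first.

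4. For isolated, nucleotide-sized density, fit GMPPNP first, even if the GTPase pocket is full. This step matters most. Seek a flat, stacked base and phosphates near basic residues or magnesium. Then compare other additives and ions, refining against one half-map and validating against the other.

5. Check that the fungal domain itself is conserved in the human factor.

6. Inspect related maps at matched resolution. A stray ligand should appear where it was supplied and the latch is empty. Omitting or substituting the analog is the direct test, and it is worthwhile because evidence for this kind of retention is tentative and its frequency unknown.

7. If the fit holds, describe the density as consistent with GMPPNP and probably due to reconstitution at 0.8 mM. If it is ambiguous, leave it unmodeled.

In either of those outcomes, base neither mutants nor a sensing mechanism on the island.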